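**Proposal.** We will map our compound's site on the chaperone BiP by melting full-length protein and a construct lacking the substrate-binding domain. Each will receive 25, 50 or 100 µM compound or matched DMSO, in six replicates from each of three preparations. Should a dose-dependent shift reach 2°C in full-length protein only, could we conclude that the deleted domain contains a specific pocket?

**Review.** Most readers will fear that 2°C is noise, but your replication is ample to judge that. My concern is that the only alternative to your compound is no compound. Such designs count the effects of simply adding material as evidence of a particular action. Beetle larvae missing a digestive enzyme, for example, are partly rescued even by a boiled replacement, probably because it feeds them, so a vehicle comparison exaggerates what catalysis achieves.

Your equivalent of food value is weak adsorption, probably onto hydrophobic surfaces, which a substrate-binding domain offers. That could be reproducible, increase with dose and disappear on deletion, leading you to report a pocket without having found one.

On the related Hsp70, plain detergent can give a domain-dependent shift of 1–2°C, so this result would not establish a site. Experience differs among laboratories, and I can only suspect the same of BiP. Please add CHAPS at each compound concentration on both constructs. Determine the direction as well as the size of its effect, because detergents may stabilise or destabilise. Then test saturation by surface plasmon resonance, with twofold dilutions from about 200 µM and a known ligand. If the compound resembles CHAPS and never plateaus, report a domain-dependent interaction with no evidence of a specific site over that range.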